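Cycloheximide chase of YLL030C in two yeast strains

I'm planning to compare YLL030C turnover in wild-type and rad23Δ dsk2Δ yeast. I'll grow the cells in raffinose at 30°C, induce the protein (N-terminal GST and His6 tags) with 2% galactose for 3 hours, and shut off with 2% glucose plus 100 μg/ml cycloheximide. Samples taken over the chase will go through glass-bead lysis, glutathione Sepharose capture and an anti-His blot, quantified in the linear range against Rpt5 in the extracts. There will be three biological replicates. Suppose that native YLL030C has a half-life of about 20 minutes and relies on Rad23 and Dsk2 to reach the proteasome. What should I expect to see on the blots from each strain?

Your cells come from raffinose free of glucose repression, so they respond quickly to galactose and spend three hours making and destroying the fusion. Glucose then stops transcription, and cycloheximide stops translation within minutes. Existing molecules continue to be ubiquitinated and delivered to the proteasome. Prolonged arrest does drain free ubiquitin, but a 20-minute half-life is largely played out in the first hour, before that should obscure the comparison.

The molecule they handle carries GST, which folds stably and dimerizes, so it could change the rate or route of degradation. To erase the strain difference, though, it would have to hide the degradation signal or provide efficient delivery without Rad23 and Dsk2. GST alone is generally long-lived in yeast and is unlikely to impose its own shuttle dependence, while the proteasome can normally unfold it once it has engaged an attached substrate. Nothing here points to an N-terminal signal that the tag would block. A modest shift in half-life is more likely than a different outcome.

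Overexpression could likewise slow clearance by loading the pathway. The mutant may also start with more protein because it has been degrading less throughout induction. Normalizing each strain to its own time zero handles that starting difference, provided the beads are in excess. Rpt5 is stable enough to report extract input over this interval, and prompt chilling and lysis will keep turnover from continuing after sampling.

Expect the full-length band to fade quickly in wild type, to roughly half at 20 minutes, a quarter at 40 and an eighth at 60, allowing for some shift from tagging and overexpression. In rad23Δ dsk2Δ, it should persist much longer and will probably start stronger, perhaps with a slow decline through other delivery routes. Rpt5 should stay level in both. Sampling at 0, 10, 20, 40 and 60 minutes should show the difference clearly.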